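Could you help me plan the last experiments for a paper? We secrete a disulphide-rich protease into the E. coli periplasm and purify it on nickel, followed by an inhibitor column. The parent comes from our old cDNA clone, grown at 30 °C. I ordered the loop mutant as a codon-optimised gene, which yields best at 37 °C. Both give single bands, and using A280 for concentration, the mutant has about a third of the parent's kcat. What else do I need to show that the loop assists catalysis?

Remake the mutant in your cDNA clone, changing only the mutated codons, and express it beside the parent at 30 °C with identical host, induction and purification. Codon usage and expression temperature can shift an unchanged protein's apparent kcat severalfold, enough to explain your result. Impaired molecules may still bind the inhibitor column, and A280 counts them all.

Make independent preparations, titrate active sites if possible, and credit the loop only if the gap exceeds their spread. Evidence for this effect is narrow, so check your own parent at both temperatures.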